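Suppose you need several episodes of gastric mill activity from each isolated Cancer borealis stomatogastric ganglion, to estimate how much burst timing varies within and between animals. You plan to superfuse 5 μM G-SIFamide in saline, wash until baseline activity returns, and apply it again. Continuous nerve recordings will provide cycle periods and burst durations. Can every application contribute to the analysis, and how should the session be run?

Every application can contribute, and washing and reapplying is appropriate here.

Reuse fails after a strong static incubation, meaning 1 μM G-SIFamide in hemolymph or 10 μM in saline left standing on the ganglion. Either largely prevents the peptide from eliciting the gastric mill rhythm again, so those experiments require a new ganglion for each strong exposure. Your plan uses flowing saline at 5 μM, a protocol under which the response is reported to repeat without suppression. It is not known whether the delivery or the dose accounts for the difference, but you are matching both, so the decision does not depend on the answer.

Run the session in the usual way.

1. Let the isolated, desheathed ganglion settle for at least 30 minutes, then record its baseline in flowing saline.
2. Superfuse 5 μM peptide for your normal application period, holding temperature and flow rate steady.
3. Confirm the gastric mill rhythm from long inferior cardiac neuron bursts, for which one second is a workable minimum. They should come with pyloric interruptions and coordinated lateral gastric, anterior median and dorsal gastric activity. The dorsal gastric neuron may miss some cycles.
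4. Measure cycle period and burst durations over a window defined in advance.
5. Wash with saline until baseline activity returns, then repeat with the same application period and measurement window.
6. Log the application number and score the full rhythm each time. Plot the measurements in order, as you would to spot drift in any long recording.
7. Analyze episodes as repeated measurements nested within ganglia, for example with a random intercept for each ganglion. This separates variation between animals from variation between episodes, without treating episodes as independent animals.

There is no reason to discard later episodes or dissect another crab for each one. Keep the repeated-application design as planned.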